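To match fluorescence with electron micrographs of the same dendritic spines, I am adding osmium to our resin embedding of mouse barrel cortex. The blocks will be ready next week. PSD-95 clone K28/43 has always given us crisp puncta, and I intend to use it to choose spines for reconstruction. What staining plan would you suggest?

Test K28/38, K28/74, K28/86 and K28/91 on the osmicated blocks and switch to the best. These siblings tolerate osmium, whereas K28/43 produces dense nonspecific labeling that would send you to false targets. Success under your old processing does not carry over, and recipes vary, so verify locally. Titrate each on serial 70 nm sections with synapsin and an independent PSD-95 antibody, seeking puncta that span sections beside terminals. Select on both synapse yield per volume and the proportion of puncta at synapses before considering any change to the embedding.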